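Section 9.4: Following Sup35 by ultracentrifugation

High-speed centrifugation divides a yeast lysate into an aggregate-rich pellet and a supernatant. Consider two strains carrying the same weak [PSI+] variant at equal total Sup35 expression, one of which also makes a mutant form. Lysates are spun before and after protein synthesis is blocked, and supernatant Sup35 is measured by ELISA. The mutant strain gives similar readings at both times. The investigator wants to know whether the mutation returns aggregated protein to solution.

The telling detail is that the variant is weak. Its slowly fragmented aggregates capture more monomer than they release, so soluble Sup35 should fall once synthesis stops. A steady reading may therefore conceal considerable release, and waiting for a rise invites a false negative.

Sample at least five log-phase cultures per strain, then divide each between cycloheximide alone and cycloheximide with 3 mM guanidine hydrochloride to inhibit Hsp104. Resample after about 100 minutes, adjusting the interval from a wild-type pilot. Calculate R = soluble after / soluble before.

Two statistically supported differences indicate enhanced resolubilization. The mutant's R must exceed the wild-type R in cycloheximide alone, although it need not exceed 1. Guanidine must also lower the mutant's R, restoring the decline and showing that the protein can still be captured. Guanidine-treated wild type reveals the inhibitor's general effect.

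Because polymers shrink during treatment and may escape pelleting, confirm on a semi-denaturing agarose gel that the supernatant signal is monomeric. The result is indirect evidence of release and establishes neither its rate nor net clearance.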